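A few micromolar EGTA, a calcium chelator, can stop Clostridioides difficile spores from germinating. I would have taken that to mean that the calcium signal is essential. Yet they germinate without added calcium, given other stimulants. The chelator probably removes a trace cofactor along with the signal.

My other reading concerned TDP43, a protein involved in RNA splicing. Replacing all the aromatic residues in its disordered segments abolishes droplets and damages splicing. Changing only the phenylalanines abolishes droplets and largely spares splicing, because two tryptophans support splicing separately. In both cases a blunt removal makes its target look indispensable.

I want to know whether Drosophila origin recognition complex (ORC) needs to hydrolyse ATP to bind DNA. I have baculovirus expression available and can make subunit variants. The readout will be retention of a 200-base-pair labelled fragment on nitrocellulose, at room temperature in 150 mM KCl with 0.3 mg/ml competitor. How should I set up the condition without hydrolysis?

Whatever I choose must subtract one function from machinery that performs two, so the second could disappear as well. My reflex would be to mutate the catalytic arginine finger in Orc4. That could be my chelator or wholesale aromatic swap, with ATP-dependent binding as the bystander. Empty filters would then persuade me, wrongly, that binding requires hydrolysis.

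For fly ORC this is only a suspicion. For budding yeast it is established: Orc4-R267A looks normal in mild footprinting, but in gel shifts at my salt and competitor levels it lacks the wild type's sevenfold response to ATP. Unlike with TDP43, the gentler tool is a different nucleotide, since wild-type yeast ORC binds about equally with ATPγS and ATP.

I will therefore compare wild-type fly ORC with ATP, ATPγS and no nucleotide, keeping incubations short because ATPγS turns over slowly. Any mutant gets those same three conditions. If it fails where wild type with ATPγS succeeds, I won't ascribe the failure to hydrolysis.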